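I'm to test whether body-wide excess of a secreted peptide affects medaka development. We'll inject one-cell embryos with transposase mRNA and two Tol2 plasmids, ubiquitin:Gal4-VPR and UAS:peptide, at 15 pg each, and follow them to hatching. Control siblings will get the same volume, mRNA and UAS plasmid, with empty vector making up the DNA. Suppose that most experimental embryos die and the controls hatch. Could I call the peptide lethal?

Injection damage is the obvious objection, but both groups get the same puncture, volume and DNA load.

What bothers me more is that only one group carries the machinery for expression, running everywhere for days. A foreign regulator can injure an animal independently of the gene it is meant to switch on, and that injury then gets credited to the gene. My controls lack Gal4-VPR as well as excess peptide, so I could end up calling a harmless peptide lethal.

In zebrafish, 15 pg of ubiquitous Gal4-VPR delivered through Tol2 leaves almost nothing alive by day five, whereas QF-VPR spares most embryos. That points to Gal4's DNA-binding domain, by an unknown mechanism. For medaka it is only a suspicion, but it is enough to block my conclusion.

I'll test the driver without the peptide at 1, 3, 7.5 and 15 pg, always with transposase, and score through hatching. Alongside it I'll run transposase alone and a frameshifted driver with transposase. Deaths confined to the intact driver would implicate its protein. In that case I won't inject more eggs to collect survivors. I'll pilot QF-VPR over the same range, move the peptide under QUAS, and give both groups the same tolerated dose of driver.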